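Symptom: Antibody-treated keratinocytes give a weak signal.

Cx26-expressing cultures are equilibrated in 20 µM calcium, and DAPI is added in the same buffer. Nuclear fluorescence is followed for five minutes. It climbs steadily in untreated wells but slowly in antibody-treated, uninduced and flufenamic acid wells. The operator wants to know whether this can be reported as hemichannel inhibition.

Action: Report it as inhibition and keep the buffer. Very low starting calcium is a concern when the readout is the integrated calcium response to restoring extracellular calcium, because the delayed wave supplying much of that signal can disappear. Here the signal comes from dye passing through open channels and requires no such wave. Fit the linear part of each uptake curve, subtract the uninduced slope, and calculate inhibition as 1 − (treated slope/untreated slope). Slow uptake in both negative controls supports the usual interpretation.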